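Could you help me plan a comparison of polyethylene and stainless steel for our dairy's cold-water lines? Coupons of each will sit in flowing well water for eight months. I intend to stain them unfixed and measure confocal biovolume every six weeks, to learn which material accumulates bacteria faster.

Base the comparison on recovered cells. Use divisible coupons, imaging one portion and sonicating and scraping the other into filtered, chlorine-free water. Measure intracellular ATP and flow-cytometric total and intact counts, all per unit area.

On PVC in one chloraminated supply, big clusters can appear hollow and biovolume can miss rising cell numbers. Incomplete staining and lagging matrix are both possible reasons. Your materials may behave differently, so watch for flat biovolume alongside climbing counts. Either way, rank them by how quickly counts and ATP rise.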